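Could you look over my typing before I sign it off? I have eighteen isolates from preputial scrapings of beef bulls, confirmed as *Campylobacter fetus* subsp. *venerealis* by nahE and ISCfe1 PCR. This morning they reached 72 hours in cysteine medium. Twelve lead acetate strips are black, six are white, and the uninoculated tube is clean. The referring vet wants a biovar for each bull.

The natural move is to call those six biovar venerealis, but around a fifth of intermedius isolates still look negative at this stage. Report the infections now, with twelve as intermedius and six pending.

Keep the six and the blank sealed and microaerobic at 37 °C until day five, when most slow producers will have blackened their strips. Send any remaining negatives for L-cysteine transporter PCR, where 714 bp means intermedius and 310 bp means venerealis. Support for the five-day reading is limited, so without PCR, call those negatives presumptive venerealis.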